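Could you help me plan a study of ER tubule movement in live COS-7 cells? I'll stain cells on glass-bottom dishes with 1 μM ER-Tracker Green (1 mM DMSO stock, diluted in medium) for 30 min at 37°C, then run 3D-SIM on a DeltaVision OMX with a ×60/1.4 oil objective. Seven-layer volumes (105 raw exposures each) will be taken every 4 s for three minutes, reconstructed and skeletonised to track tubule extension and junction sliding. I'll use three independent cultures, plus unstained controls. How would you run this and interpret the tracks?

I first ask what the reconstruction compares. It assumes that raw frames differ only in illumination pattern and focus, as they do for calibration beads, but living ER also changes shape. At roughly 10–20 ms per frame, a volume takes 1–2 s. A junction sliding at 50 nm/s stays within about one resolution element, whereas a tip extending at 1 μm/s crosses ten or more. Fast tubules can therefore smear, double or disappear. That error won't cancel between time points, because it depends on the movement being measured.

Tracking also assumes that early and late volumes reveal tubules equally well. Yet 45 volumes require about 4,700 exposures of a bleachable BODIPY dye. Even a 3% loss per volume would leave only a quarter of the signal. I can't know your rate, but I expect substantial fading. SIM turns the resulting noise into filament-like patterns, and skeletonisation turns those into false branches and breaks. Unstained controls reveal neither problem. The dye's glibenclamide group could affect ER physiology, but that worries me much less over such a short experiment.

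As planned, I expect the tracks to under-represent fast extensions and increasingly include false remodelling. I would stain, wash and image thin peripheral ER at 37°C with the shortest usable exposures. I'd first run a full-length pilot, checking intensity and stripe contrast over time, and verify events in pseudo-widefield images made from the same raw frames. I'd keep only the period before contrast and skeleton continuity deteriorate, and interpret those tracks as slow junction movement and net extension over 4 s. For extension speeds or the full three minutes, I'd use single-plane SIM or spinning-disc imaging, ideally with a photostable marker such as ER-targeted StayGold, sampling several times per second for fast tips.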